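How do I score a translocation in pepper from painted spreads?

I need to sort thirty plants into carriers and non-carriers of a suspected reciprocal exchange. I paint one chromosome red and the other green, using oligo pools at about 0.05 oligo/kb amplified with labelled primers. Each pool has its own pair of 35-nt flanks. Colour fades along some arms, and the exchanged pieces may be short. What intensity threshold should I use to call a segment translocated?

Brighten the paints before choosing a threshold, because a dim exchanged segment can make a carrier look normal.

For each colour, buy four secondary oligos: the two flanks and the reverse complement of each. That makes eight for your experiment. Shorten them to 33 nt by removing the bases next to the genomic portion, and have both ends labelled with that pool's fluorophore.

Including complementary oligos looks like a mistake, since they can form duplexes. However, your PCR yields two strands, both of which land on the chromosome with different overhangs. Using just two secondaries per pool gives up 40% of the theoretical signal, and four should be brighter despite the duplexes.

Prepare a 10 µM premix per colour. Put about 1 µL of each premix and each purified probe into your usual hybridization mix, keeping the total at 18–20 µL. Denature in one tube, apply to denatured spreads, and wash after a night at 37°C.

The evidence across species is thin, so first try zero, two and four secondaries on a known normal plant with unchanged camera settings. Set thresholds using its sparsest arm and background. Repeats lacking oligos will stay dark and cannot be scored.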